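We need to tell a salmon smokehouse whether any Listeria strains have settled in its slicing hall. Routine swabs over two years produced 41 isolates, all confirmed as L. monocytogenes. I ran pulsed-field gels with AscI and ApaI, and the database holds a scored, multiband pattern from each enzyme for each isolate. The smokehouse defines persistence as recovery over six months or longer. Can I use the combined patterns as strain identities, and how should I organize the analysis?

Assign ordinary two-enzyme pulsotypes, giving isolates the same identity when they are indistinguishable with both AscI and ApaI. Use Dice similarity and UPGMA at 1.5% position tolerance, and confirm the matches by eye.

The time to hesitate is when insisting on two profiles would exclude isolates. That happens with certain L. innocua clones, which give clear AscI bands but consistently fail with ApaI, so a resident can disappear from the analysis altogether. You have L. monocytogenes, for which the protocol was developed, and both enzymes produced patterns for all 41 isolates. Combining them excludes nothing and gives you the benefit of the second enzyme's discrimination. No extra digests or special categories are needed.

For each pulsotype, tabulate the sampling sites and the first and last recovery dates, then report those spanning at least six months. Tell the smokehouse that recurrence fits either survival in the hall or repeated arrival, for example on raw fish. Isolates from incoming salmon would help to separate those explanations.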